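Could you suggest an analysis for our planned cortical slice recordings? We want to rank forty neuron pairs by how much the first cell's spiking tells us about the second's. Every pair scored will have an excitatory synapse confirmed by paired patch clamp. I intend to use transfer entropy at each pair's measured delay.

A hasty ranking could mistake unconnected pairs for synapses if the wiring were unknown. In simulated networks, anticorrelated, mostly unconnected pairs crowd the top transfer entropy scores, which is why synapse searches benefit from choosing the lag, keeping positively correlated pairs and removing background.

Your pairs, however, will all be confirmed by patch clamp, so no unconnected pair can enter the ranking. Filtering could only discard real synapses. Binarize the trains, compute ordinary transfer entropy at the measured delays, and rank all forty as planned.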